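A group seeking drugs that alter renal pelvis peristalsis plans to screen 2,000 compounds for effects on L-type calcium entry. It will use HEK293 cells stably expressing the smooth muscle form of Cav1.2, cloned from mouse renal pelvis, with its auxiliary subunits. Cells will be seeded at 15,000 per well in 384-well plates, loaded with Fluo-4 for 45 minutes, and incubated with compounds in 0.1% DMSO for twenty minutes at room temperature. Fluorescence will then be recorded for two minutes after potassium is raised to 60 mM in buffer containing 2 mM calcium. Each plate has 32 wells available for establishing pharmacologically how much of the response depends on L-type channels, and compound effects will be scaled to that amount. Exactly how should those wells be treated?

What must these wells measure? They must define the full potassium response and what remains when L-type channels are blocked. The obvious design is vehicle against a saturating dihydropyridine such as nifedipine.

Could the block be incomplete? Dihydropyridines prefer inactivated channels, so strongly polarized cells can be less sensitive. However, HEK293 cells rest at fairly depolarized potentials, smooth muscle Cav1.2 is particularly sensitive, and twenty minutes allows equilibration. At 10 µM, nifedipine should leave very little channel activity.

Could that dose remove signal that isn't L-type? It can affect other channels, including some potassium and T-type channels, which would worry me in intact renal pelvis. Here, though, only the cloned channel has been transferred from that tissue. Native voltage-gated calcium entry in HEK293 cells is small beside that from overexpressed Cav1.2, and 60 mM potassium largely sets the membrane potential regardless of modest potassium channel block.

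Could the control distort the optics? Nifedipine absorbs mainly at wavelengths shorter than those used to excite Fluo-4, so appreciable quenching or photolysis during a two-minute read is unlikely. Prolonged exposure to room light is a more plausible way to lose potency.

What about the solvent, the dye and the addition itself? DMSO at 0.1% is generally well tolerated, and calcium buffering by Fluo-4 and any mixing or osmotic artefact will be shared by both sets of wells.

I would use the standard design: 16 wells with 0.1% DMSO and 16 with 10 µM nifedipine in 0.1% DMSO, distributed across the plate, incubated for the same twenty minutes and given the same potassium stimulus. The difference between their mean responses is the L-type component to which compound effects are scaled. I am confident that nifedipine will remove most of the response. Keep its solutions protected from light.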